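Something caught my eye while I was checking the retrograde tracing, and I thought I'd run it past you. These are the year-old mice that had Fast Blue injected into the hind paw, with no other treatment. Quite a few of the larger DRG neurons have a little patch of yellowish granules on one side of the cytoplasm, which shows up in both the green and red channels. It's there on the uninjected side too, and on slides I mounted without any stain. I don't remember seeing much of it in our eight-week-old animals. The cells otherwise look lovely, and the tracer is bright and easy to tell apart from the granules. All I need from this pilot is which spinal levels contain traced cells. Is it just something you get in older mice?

Yes, that's almost certainly lipofuscin, the autofluorescent pigment that builds up in the lysosomes of long-lived cells. A yellowish granular patch on one side of large neurons, visible in several channels, is typical at a year and usually sparse at eight weeks. Seeing it on the uninjected side and in unstained sections shows that it isn't coming from your tracer or staining.

It won't affect this pilot, since you can easily distinguish the Fast Blue. Carry on scoring levels, counting cells with blue fluorescence through the cytoplasm and ignoring those with granules alone. The uninjected side makes a handy reference for any faint ones.

I wouldn't try to quench it now. If you later need to detect weak green or red labels at this age, TrueBlack or Sudan Black B will suppress it, but test a spare section first because they can dim the tracer too.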